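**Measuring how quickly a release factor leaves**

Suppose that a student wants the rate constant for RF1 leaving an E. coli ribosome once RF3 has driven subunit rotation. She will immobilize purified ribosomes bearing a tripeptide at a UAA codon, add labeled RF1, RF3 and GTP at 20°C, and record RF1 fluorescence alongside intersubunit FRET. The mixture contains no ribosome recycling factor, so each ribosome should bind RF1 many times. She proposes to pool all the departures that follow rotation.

Pooling is appropriate for this purpose. A ribosome's history matters when the measured interval runs from RF1 binding to rotation. At 20°C, a ribosome with a very short peptide spends about 30 s in that interval on its first encounter with RF1, whereas later encounters lack the extra delay. The student's clock, however, starts at rotation, when that wait is already over. Repeat bindings serve well for the departure that follows, and they supply many events from each molecule.

The measurement is an ordinary dwell-time analysis.

1. Image the complexes in Tris-polymix at pH 7.5 with 5 mM magnesium acetate and 4 mM GTP, holding the chamber at 20°C. Use saturating RF3 so that nearly all rotations are driven by it.
2. Record for six minutes at 10 frames per second, using dyes that survive far longer than the dwells.
3. Select traces from single ribosomes, and locate every transition to the rotated state that occurs with RF1 bound.
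4. For each transition, measure the time from the FRET change to the disappearance of RF1 fluorescence. If the recording ends first, mark the dwell as unfinished.
5. Combine the dwells from all bindings. For an exponential distribution, the rate is the number of observed departures divided by the total time observed after rotation with RF1 bound, including unfinished dwells. When dwells span only a few frames, use a fit that allows for the shortest detectable event.
6. Apply the routine photobleaching correction, k(departure) = k(observed) − k(bleaching).
7. Obtain a confidence interval by resampling whole ribosomes, since each contributes several events.

The reciprocal of the corrected rate is the mean time for which RF1 stays on a rotated ribosome. The student should pool her events as proposed and report the result as the rate of RF1 departure after RF3-driven rotation at 20°C.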